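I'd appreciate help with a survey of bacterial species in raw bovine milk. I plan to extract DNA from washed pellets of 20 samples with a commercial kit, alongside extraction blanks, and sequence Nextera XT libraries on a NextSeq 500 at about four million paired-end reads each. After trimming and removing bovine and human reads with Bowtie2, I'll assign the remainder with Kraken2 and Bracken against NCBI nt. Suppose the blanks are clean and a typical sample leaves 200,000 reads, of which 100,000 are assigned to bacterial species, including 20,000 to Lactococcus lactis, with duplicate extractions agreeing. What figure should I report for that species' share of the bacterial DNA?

Half of your remaining reads have no bacterial species assignment, and that matters for the denominator. Dividing 20,000 by 100,000 gives 20%, but this is the share of bacterial DNA only if the other half is nonbacterial or has a similar composition.

Neither is safe to assume. Those reads could be residual cow sequence, yeast or phage, but they could also come from bacteria poorly represented in nt. Lactococcus lactis is well represented, so it is more readily recognised than obscure farm organisms, which tends to inflate its share. Bracken redistributes reads classified at higher ranks but does not recover unclassified ones. If all the other reads came from other bacteria, your figure would fall to 10%, a twofold difference. Misassignment between L. lactis and its close relative L. cremoris could move it further, in either direction. Clean blanks and agreeing duplicates cannot test this, because the same software and database repeat the same errors.

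Report it as "20% of reads assigned to bacterial species by Kraken2/Bracken", with the versions, settings, database date and the 50% assignment rate. Its share of all bacterial DNA is not established, though roughly 10–20% is reasonable if the L. lactis calls are right. To narrow that, check what the remaining reads are with a protein-level search, map reads competitively to Lactococcus genomes, and put a mock community through the same workflow.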